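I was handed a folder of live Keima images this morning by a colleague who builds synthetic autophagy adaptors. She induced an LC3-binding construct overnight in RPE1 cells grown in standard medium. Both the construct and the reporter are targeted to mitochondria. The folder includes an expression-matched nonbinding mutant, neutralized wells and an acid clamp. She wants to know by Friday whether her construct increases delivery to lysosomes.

The usual first move is to threshold the excitation ratio, and I see no reason to depart from it. I would hesitate if she were driving lipid droplets into lysosomes, since that load can weaken acidification and provoke export, hiding delivery. But her cargo is mitochondria, so that lipid load is absent.

I will segment on the summed channels, calculate background-corrected I560/I440, and apply the neutralized wells' 99th percentile everywhere. Then I will compare the acidic area fraction between construct and mutant across independent experiments, and report any increase as greater delivery.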